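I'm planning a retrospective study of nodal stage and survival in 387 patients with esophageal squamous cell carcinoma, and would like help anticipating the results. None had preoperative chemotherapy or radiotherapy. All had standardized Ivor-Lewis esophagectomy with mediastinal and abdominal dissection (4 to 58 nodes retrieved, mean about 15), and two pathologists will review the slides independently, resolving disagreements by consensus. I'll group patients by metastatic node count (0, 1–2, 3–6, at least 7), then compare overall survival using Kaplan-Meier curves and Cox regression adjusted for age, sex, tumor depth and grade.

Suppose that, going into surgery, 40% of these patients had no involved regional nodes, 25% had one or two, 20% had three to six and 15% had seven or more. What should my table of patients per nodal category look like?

Applying your percentages to 387 patients gives about 155, 97, 77 and 58. Your table, however, will count only positive nodes that were removed and examined, so I would ask whether retrieval is complete enough to reproduce those figures.

With a mean of 15 nodes, it probably isn't. Many patients will fall below the commonly recommended minimum of 15, and someone with four to six nodes retrieved cannot reach the top category at all. Ivor-Lewis dissection also leaves the cervical nodes, which squamous tumors can involve. Two pathologists reduce reading errors but cannot recover unsampled nodes. Missed nodes only move patients downward, so the errors will not cancel.

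The node-negative group will therefore grow and the top group will shrink, while the middle groups both gain and lose patients. This migration can also worsen apparent survival within categories, particularly among sparsely sampled node-negative patients. Report node yield by category, add it to your Cox model, and repeat the analysis in patients with at least 15 nodes examined.

The size of the shift depends on the detection rate, which you don't know. If about three quarters of involved nodes are found, your table would look roughly like this:

| Positive nodes | True number | Recorded number (rough) |
|---|---|---|
| 0 | 155 (40%) | 174 (45%) |
| 1–2 | 97 (25%) | 104 (27%) |
| 3–6 | 77 (20%) | 70 (18%) |
| At least 7 | 58 (15%) | 39 (10%) |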